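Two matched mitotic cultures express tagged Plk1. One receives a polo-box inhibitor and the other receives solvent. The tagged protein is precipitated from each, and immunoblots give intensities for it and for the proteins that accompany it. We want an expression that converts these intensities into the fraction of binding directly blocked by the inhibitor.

In a simple model, a partner's signal is proportional to the bait recovered, the amount of partner carrying a docking phosphate, and the fraction of bait left unblocked.

Define R = background-subtracted partner/precipitated bait to remove the first factor, and F = R(inhibitor)/R(solvent) to remove the proportionality constant. If d is the direct block and p is the fraction of recovery surviving indirect effects, then

F = p(1 − d).

Thus 1 − F equals d only when p = 1.

BubR1 and Bub1 seem to meet that condition because Cdk1 primes them. Yet their p can lie around two thirds or even below one half, including with nocodazole and okadaic acid present. The suspected cause is that Cdk1 activation depends partly on Plk1. Setting p = 0.5 and d = 0.5 gives F = 0.25, so a 50% block appears to be 75%.

We therefore need a partner with p nearer 1. Choose PBIP1/CENP-U, which is primed by Plk1. Its phosphorylated, slow-running form is the one that binds, so resolve that form, detect it with a suitable antibody, and use it to calculate R.

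We also need to observe p alone, which requires d = 0. Alter an inhibitor-contacting residue in the bait, establish in vitro that inhibition is gone while phosphopeptide binding remains, and repeat both treatments. A nonbinding mutant would give only zero divided by zero. With full resistance, F(resistant) = p, which should be near 1. Any shortfall is indirect or off-target, and substitution gives

d = 1 − F(wild type)/F(resistant).

This correction has not been tested, and it requires the same multiplier p in both lines. That can fail because resistant bait may continue priming PBIP1 when wild-type bait cannot. Hence, measure phosphorylated and underphosphorylated PBIP1 individually in the inputs, and scale back dose or duration if the former decreases.

The model excludes partners that bind without phosphorylation. Its experimental basis is slim and laboratories have reached differing results, so determine F(resistant) for both BubR1 and PBIP1 in your own system.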